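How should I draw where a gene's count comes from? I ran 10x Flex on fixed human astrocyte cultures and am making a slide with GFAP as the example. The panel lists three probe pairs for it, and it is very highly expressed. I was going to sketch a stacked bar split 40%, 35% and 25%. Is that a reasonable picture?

Plot the measured shares, because your sketch could greatly exaggerate the weaker probes. Even for abundant genes, yields can be over a hundredfold apart, with one probe filling almost the whole bar.

Open the raw probe-by-barcode matrix, keep real cells from all conditions, and average each probe's counts, including zeros. Each segment is that mean divided by the sum of GFAP's probe means.

If you later compare genes, consider excluding probes under a fifth of their gene's strongest and averaging those left. The benefit is unproven, so check your conclusions against ordinary sums.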